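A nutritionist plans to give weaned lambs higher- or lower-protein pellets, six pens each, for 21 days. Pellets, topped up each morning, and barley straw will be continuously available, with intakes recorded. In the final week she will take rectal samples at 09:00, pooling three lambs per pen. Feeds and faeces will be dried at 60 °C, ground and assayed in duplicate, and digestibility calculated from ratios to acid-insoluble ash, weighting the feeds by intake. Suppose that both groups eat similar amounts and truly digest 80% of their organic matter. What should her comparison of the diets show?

Acid-insoluble ash passes through the gut essentially unabsorbed, so it becomes concentrated as organic matter is digested. With marker expressed per unit of organic matter, digestibility equals one minus the ratio of dietary to faecal marker concentration. At 80% digestibility, the faeces will contain five times the dietary concentration. Weighting the feeds by recorded intake accounts for straw usually being much richer in this ash than pellets, and two weeks of adaptation is ample to clear the previous diet.

Sampling only at 09:00 raises the question of whether that hour represents the whole day. Daily swings matter most when a marker is given in separate doses or feed arrives in a few restricted meals. Here the marker is part of the feed, both feeds are always available, and the rumen mixes material over a day or more, smoothing out any rush of eating after the morning top-up. The calculation is also forgiving at this digestibility. If faecal marker were 5% below or above its daily mean, the estimate would be about 78.9% or 81.0%. Moreover, both groups have the same feeding routine, similar intakes and the same sampling hour, so any small offset should be largely shared. A false difference of several points would require large and different marker rhythms on the two diets, which a change in pellet protein gives little reason to expect.

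She should analyse the pen as the experimental unit, with six replicates per diet, after averaging the laboratory duplicates. Both diets should give organic matter digestibilities close to 80%, with no difference beyond ordinary pen and assay variation.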